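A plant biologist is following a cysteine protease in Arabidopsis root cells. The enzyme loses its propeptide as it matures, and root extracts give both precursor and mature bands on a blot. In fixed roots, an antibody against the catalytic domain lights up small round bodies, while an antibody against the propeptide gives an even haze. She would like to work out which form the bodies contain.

Let P be precursor, M mature enzyme, and a the fraction of propeptide epitopes accessible after fixation. With ideally calibrated signals, total staining is T = P + M and propeptide staining is S = aP. Therefore T − S = M + (1 − a)P.

The difference includes hidden precursor, which could explain every body. Blots denature proteins and cannot reveal a. To expose the second term, set M near zero by identically staining roots whose reducing blot shows only precursor. If the mismatch persists, leave the form unassigned. If it vanishes, maturation gains support, pending independent confirmation.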